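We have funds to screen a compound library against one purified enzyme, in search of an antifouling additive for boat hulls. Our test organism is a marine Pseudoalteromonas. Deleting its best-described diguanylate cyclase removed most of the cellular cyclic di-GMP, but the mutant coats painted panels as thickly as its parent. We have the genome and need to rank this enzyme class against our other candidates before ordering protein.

The ranking depends on what an inhibitor would do, so derive that first. Suppose two related enzymes, or paralogs, supply amounts a and b. An extract reports

P = a + b.

Attachment may weight those contributions differently. As a simple illustration,

F = baseline + ua + vb.

If b dominates the pool but v is near zero, deleting B collapses P and leaves F intact. Blocking both enzymes also removes ua, which your deletion never tested. Acinetobacter baumannii illustrates this: its polyphosphate kinase PPK1B sustains polyphosphate levels, while PPK1A supports biofilm.

Therefore, search the genome by protein similarity and disrupt each candidate. Measure P and F separately in passage-matched cultures, keeping mutants with normal P. If no single loss changes F, combine mutations. Complement any attachment defect, then order the protein responsible for it. Demote the class only after covering every copy.

Findings are mixed across laboratories, so let these checks in your own isolate decide the ranking.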